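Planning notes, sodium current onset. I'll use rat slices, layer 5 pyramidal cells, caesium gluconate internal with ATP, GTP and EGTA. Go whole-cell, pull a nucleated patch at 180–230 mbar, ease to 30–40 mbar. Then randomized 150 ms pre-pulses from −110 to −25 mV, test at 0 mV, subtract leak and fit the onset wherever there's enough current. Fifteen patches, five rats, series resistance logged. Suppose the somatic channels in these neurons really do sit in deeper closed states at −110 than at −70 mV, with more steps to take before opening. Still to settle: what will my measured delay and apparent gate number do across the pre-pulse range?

Your 150 ms pre-pulse is far longer than the millisecond or less needed for closed states to equilibrate, so each test step will start from the distribution set by that voltage. Channels starting deeper have more transitions to make, giving a longer, more sigmoid foot.

Pulling the patch could alter gating, and sodium channel voltage dependence can drift negative by roughly 5–15 mV after excision and dialysis. That would move the relationship along the voltage axis, but is unlikely to erase a difference spanning 40 mV. Since every pre-pulse is tested in the same patch in random order, drift is also unlikely to create the trend.

What runs out is available current. Fast inactivation will largely equilibrate within 150 ms, with a midpoint somewhere around −65 to −80 mV. A rough peak of 300 pA from −110 mV might become 100–150 pA at −70 mV and only a few tens or less by −50 mV. Your rule of fitting only adequate currents handles this, and the important comparison survives.

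Speed is the other constraint. Activation at 0 mV takes roughly 0.1 ms, so the delay change may be only tens of microseconds, comparable with charging a 2 pF patch through 10 MΩ. That lag and the filter delay are largely shared across pre-pulses, so they affect absolute values much more than the trend. The larger step from −110 mV adds only roughly 10 µs of settling, which matters only if your difference is that small.

You should see the longest delay and highest apparent gate number at −110 mV, with both falling as the pre-pulse becomes less negative. This is the Cole–Moore effect. Expect usable fits to about −60 or −50 mV and little to fit beyond that. The falling gate number reflects where the channels start, so treat it as a description of onset shape.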